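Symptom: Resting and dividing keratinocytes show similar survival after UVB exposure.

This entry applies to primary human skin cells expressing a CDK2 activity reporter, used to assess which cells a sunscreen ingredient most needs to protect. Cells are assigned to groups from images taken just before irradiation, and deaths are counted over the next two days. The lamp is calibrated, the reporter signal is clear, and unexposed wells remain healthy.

Likely cause: Dividing cells may have become quiescent after exposure. If that protects them, they inflate their original group's survival.

Remedy: Measure CDK2 activity throughout recovery, following daughters too. Score survival separately for lineages that began quiescent, switched into quiescence or remained active, and report each share. Compare p21-deficient and normal cells with and without UVB, first confirming that the deficient cells fail to become quiescent. Additional UVB-dependent death supports protection.

Evidence for this masking comes from one epithelial line, so measure switching in your keratinocytes. If it is rare, keep two groups.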